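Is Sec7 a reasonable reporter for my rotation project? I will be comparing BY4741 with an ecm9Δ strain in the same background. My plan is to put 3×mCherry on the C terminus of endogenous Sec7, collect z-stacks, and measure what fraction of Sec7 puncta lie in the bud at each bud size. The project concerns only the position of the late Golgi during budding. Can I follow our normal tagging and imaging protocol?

Yes, go ahead with Sec7 and your normal protocol. It accepts C-terminal 3×mCherry in this mutant and background, and it localizes normally.

The marker trouble in ecm9Δ arises when people want to see the cis-Golgi. Strains with that bulky tag on Anp1 or Mnn9 are hard to obtain, though this rests only on failed construction. Those enzymes are also reduced in Golgi purified from the mutant, by the one approach used. Your question is confined to the late Golgi, so you need neither protein nor a replacement for them.

1. Amplify the tagging cassette with homology arms that place it in frame at the end of SEC7, removing the stop codon.
2. Transform wild type and mutant alongside each other, with a no-DNA plate for each to check selection.
3. Restreak colonies and confirm the integration junctions by PCR. Check that the repeated tag is full length, and keep independent isolates of each strain.
4. Grow the isolates to log phase in the same medium at the same temperature, so that culture conditions do not differ with genotype.
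5. Collect stacks spanning both mother and bud, using identical illumination, exposure and spacing. Take a transmitted-light image for cell outlines, and include untagged cells to gauge background.
6. Apply one detection rule to all images, with genotypes hidden. As in any spot analysis, look at signal brightness and confirm that the software finds the puncta you can see.
7. For each cell, divide the puncta in the bud by the puncta in mother and bud combined. Compare strains at matched bud sizes, treating independent cultures as your replicates.

Describe the outcome as the distribution of Sec7-positive late Golgi, since it says nothing about earlier cisternae. For that purpose your choice is sound, so order the primers and build both strains.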